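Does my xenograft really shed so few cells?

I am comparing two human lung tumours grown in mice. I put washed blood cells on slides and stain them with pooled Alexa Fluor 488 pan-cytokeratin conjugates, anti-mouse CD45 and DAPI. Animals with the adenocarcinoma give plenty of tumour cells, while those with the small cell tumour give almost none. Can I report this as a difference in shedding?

You first need to show that you can see both tumours. Small cell lines can carry so little cytokeratin that labelled primaries overlook around nine in every ten cells, however many isoforms they recognise. That alone could create your difference.

Give fixed, permeabilised, Fc-blocked cells unlabelled AE1, AE3 and CK3-6H5 for 30 minutes, starting at 5 µg/mL. Wash three times, apply Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes alongside CD45-PE and DAPI, and wash three times again. Each primary now carries multiple fluorescent antibodies.

The secondary must ignore your CD45 reagent. The usual mouse CD45 clone, 30-F11, is rat IgG2b, so buy an IgG1-specific secondary adsorbed against rat. It could also bind the animals' own IgG1, which makes tumour-free blood and slides without cytokeratin primaries essential.

Spike each line into mouse blood and calculate 100 × detected / spiked before comparing shedding. Experience with this protocol is narrow, and recovery may remain unequal. It cannot reveal cells that have lost keratin altogether.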